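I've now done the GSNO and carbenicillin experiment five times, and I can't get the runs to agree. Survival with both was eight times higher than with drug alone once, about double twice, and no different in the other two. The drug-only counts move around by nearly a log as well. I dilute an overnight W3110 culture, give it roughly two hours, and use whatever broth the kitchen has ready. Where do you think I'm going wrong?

My best bet is that your cultures are in different physiological states when you dose them. Carbenicillin killing tracks growth rate, and GSNO can't explain the scatter in your drug-only counts.

Reserve one batch of medium, ideally MOPS glucose, since broth composition affects both growth and GSNO breakdown. Rich broth can also mask protection, probably because cells under NO keep more of the proton motive force that β-lactam killing needs. Dilute a 16-hour overnight 1:1000, keep flask volume and shaking constant, and dose at an OD600 of 0.2, however long that takes. Split that culture into untreated, GSNO, drug and combination arms. Plate at zero, one, two and four hours, calculating survival against time zero.

The next suspect is the GSNO, which decomposes with light, warmth and trace copper. Dissolve it just before use, keep it cold and dark, and check its concentration at 335 nm (extinction coefficient about 920 per molar per cm). Fix the interval before adding carbenicillin, and use single-use drug aliquots. Wash and plate samples promptly too, since carryover and delays add scatter.

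To check, run three independent cultures on each of three days. If drug-only counts tighten to about twofold but protection still wanders, look at GSNO dose and timing, using the GSNO-only growth curve to confirm that it acts consistently. If they stay scattered, plate one sample through duplicate dilution series to test your counting. Compare log survival within each run. The real effect may be nearer twofold than eightfold, but test it in minimal glucose before concluding that it's small.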